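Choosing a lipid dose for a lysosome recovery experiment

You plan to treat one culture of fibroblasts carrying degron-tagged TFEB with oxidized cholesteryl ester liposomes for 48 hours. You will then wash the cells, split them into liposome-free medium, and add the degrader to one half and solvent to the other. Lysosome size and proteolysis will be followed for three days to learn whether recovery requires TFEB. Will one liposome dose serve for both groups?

Yes. Dosing becomes a concern when cells already lack a lysosomal regulator while they are taking in a treatment. Fibroblasts without TFEB and TFE3, for example, can end up with less cargo than wild type from the same medium, making a mild response hard to interpret. Laboratories have had mixed results on this, so anyone loading an established knockout should measure its cargo.

In your design, TFEB is intact throughout loading, and the liposomes are gone before the groups differ. Both halves come from one loaded culture and therefore start with the same amount. Any later difference in how much lipid they retain is part of the recovery you want to study.

Choose a dose that produces a clear lysosomal defect while leaving the cells healthy enough to replate. Take a baseline sample at the split, seed both halves at equal density, and confirm TFEB loss by immunoblot. Carry vehicle-loaded cells through the same steps to show what depletion does by itself. Go ahead with the single dose and compare the recovery curves directly.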